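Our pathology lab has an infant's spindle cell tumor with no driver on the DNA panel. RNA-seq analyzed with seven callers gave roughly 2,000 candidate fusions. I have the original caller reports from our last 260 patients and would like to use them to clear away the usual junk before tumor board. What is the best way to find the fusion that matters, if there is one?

Ask how many callers agree before asking how familiar a pair looks. A simple tally of past appearances mostly reflects your noisiest caller, and could throw out this child's driver even with strong support today.

Rebuild the old reports and the new one as a grid of sample, unordered gene pair and caller, using consistent names. Keep the infant's pairs with three or more votes. For each, find the proportion of the 260 patients who also had three votes in a single sample. Discard those over 10%, assuming your most prevalent driver is well under that. Look at the proportions caller by caller too. If just one is high, disregard that vote and weigh the rest.

Then remove same-strand partners closer than 200 kb and anything lacking four reads in at least one caller. Restore recognized pathogenic pairs, such as ETV6–NTRK3, on two votes, and inspect them even on one. Look separately for internal tandem duplications and intergenic breaks, which voting can miss.

This way of counting recurrence is not well validated, so try it on solved cases first, each removed from the grid, with and without restoration.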